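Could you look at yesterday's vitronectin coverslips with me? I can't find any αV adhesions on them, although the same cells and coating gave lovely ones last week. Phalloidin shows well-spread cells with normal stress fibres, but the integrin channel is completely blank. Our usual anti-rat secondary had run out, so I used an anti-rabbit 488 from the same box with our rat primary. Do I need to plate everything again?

You probably don't need to replate. The anti-rabbit secondary won't recognise your rat primary, which explains the blank channel. If the coverslips are unmounted or recoverable, restain them:

1. Borrow or order an anti-rat 488, keeping the coverslips in PBS at 4°C in the dark meanwhile.
2. If they're mounted, remove any sealant and soak them in PBS until they float free, without prising.
3. Wash three times and block for 30 minutes.
4. Add anti-rat secondary at about 1:500 for an hour, then wash and remount.

Try one first. The primary should still be bound, but if the signal is weak, repeat both primary and secondary, and refresh the phalloidin if it has faded. Replate only if hard-set mountant won't release or restaining fails.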